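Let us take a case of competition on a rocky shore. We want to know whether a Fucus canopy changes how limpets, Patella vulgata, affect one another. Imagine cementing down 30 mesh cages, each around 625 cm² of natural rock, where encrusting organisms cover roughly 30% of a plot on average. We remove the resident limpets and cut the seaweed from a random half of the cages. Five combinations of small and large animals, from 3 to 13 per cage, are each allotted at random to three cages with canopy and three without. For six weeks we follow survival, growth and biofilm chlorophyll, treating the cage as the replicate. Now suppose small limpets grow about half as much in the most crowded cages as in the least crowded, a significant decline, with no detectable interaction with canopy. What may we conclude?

Growth begins with biofilm on grazeable rock, and crusts reduce that area unevenly. Could your crowded cages simply have had less of it? Random allocation makes any imbalance a matter of chance, which your cage-level test allows for. Stocking varies more than fourfold, whereas even 20% versus 40% cover changes bare area only about 1.3-fold. With six cages per combination, patchiness should mainly add noise.

Biofilm is then eaten, washed away or left to be measured as chlorophyll, which records standing stock rather than supply. What is eaten goes to maintenance, mucus, reproduction and growth, so halved growth needn't mean halved intake. Finally, only survivors are measured. Deaths would ease crowding and probably remove the slowest growers, tending to shrink your effect.

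You can conclude that the crowded combinations reduced small limpets' growth by about half over six weeks in these cages, which is good evidence of intraspecific competition. Lower chlorophyll with crowding would support food as the limiting resource. You found no evidence that Fucus changes this competition, but three cages per combination and canopy state could miss a moderate effect, so report the interaction's confidence interval.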